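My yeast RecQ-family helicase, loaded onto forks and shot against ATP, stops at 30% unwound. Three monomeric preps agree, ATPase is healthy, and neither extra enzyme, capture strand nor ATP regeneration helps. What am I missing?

My best bet is mixing order. Preloading on DNA can roughly halve a yeast RecQ helicase's plateau, even for monomers. Meeting ATP first may reorganise or stabilise the enzyme, or avoid unproductive complexes. The cause is unsettled and yours may differ, so test it.

Preincubate enzyme with ATP and magnesium for five minutes at reaction temperature, then shoot against fork, recording for several minutes to catch a slow phase. Run your usual order alongside, matching final concentrations and preincubation time. Any gain should disappear with an ATPase-dead mutant. ATP-first rates include DNA binding, so keep preloading for single-turnover work.

If both orders agree, check what defines 100%. A free labelled strand can be much brighter than the real product, which may be bound by protein or capture strand. Measure that standard in the complete reaction mixture, then stop a reaction with EDTA, SDS and proteinase K and run it on a native gel beside untreated and heat-denatured fork. Nearly complete separation means the fluorescence scale is wrong. ATPase activity does not require a correctly assembled fork. Free labelled strand or extra species in the starting material call for reannealing and gel purification, ideally from PAGE-purified oligos so that the 3′ loading arm is intact.

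If the fork is clean and the gel also says 30%, the next suspect is abortive unwinding. RecQ helicases can dissociate or switch strands partway through, letting the duplex close behind them before a capture strand gets access. Several also promote annealing, so more enzyme need not help. Compare your fork with one carrying the same arms and a duplex of about 15 to 18 bp, checking that it stays annealed without ATP. A much larger amplitude supports limited processivity. Then titrate yeast RPA, roughly 20 to 200 nM, from the ATP syringe to hold the strands apart, though it can inhibit Hrq1. Include an RPA-only control, since it can melt short forks and alter fluorescence.

If that changes nothing, try 25 to 50 mM salt and titrate magnesium from equimolar with ATP up to 10 mM.

Should 30% survive all this, you can still use the traces. Partial amplitudes are common, so report amplitude and rate separately, with the mixing order, substrate and turnover regime.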